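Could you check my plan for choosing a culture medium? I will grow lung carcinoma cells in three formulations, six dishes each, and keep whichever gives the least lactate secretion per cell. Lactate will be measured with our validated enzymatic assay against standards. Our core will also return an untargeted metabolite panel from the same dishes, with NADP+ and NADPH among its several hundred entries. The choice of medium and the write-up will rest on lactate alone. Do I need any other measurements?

You need nothing more. An untargeted panel can show the NADP pool moving the wrong way despite replicates and controls, although that is known from just one case in cultured cancer cells and remains unexplained. Anyone reporting that direction should first remeasure fresh cultures with a rapidly quenched, calibrated assay. Your choice, however, depends only on lactate, which has its own validated measurement, so the NADP entries cannot change it. Subtract the lactate in cell-free medium, normalize to cell number, compare the formulations, and keep the one with the lowest secretion.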